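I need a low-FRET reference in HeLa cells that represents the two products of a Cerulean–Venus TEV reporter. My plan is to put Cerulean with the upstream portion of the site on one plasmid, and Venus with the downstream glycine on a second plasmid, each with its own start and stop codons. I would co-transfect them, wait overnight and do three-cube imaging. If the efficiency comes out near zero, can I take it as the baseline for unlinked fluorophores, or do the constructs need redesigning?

Go ahead with those two plasmids, and take the near-zero efficiency as your unlinked baseline.

Redesign is needed when the fluorophores begin as one chain and co-expressed TEV protease has to separate them. In HeLa cells, a canonical site immediately before Venus is only partly cut overnight, so a supposedly separated sample keeps more than half of its FRET. For that job, you keep glycine at P1′ and put FLAG directly after it, which gives nearly complete cleavage.

Your Cerulean and Venus are translated from different plasmids. They are never joined, no bond needs cutting, and there can be no leftover fusion to raise the baseline. Whatever limits the protease at an intact site has no role in your sample, so the ordinary procedure applies.

1. Transfect about 500,000 cells in a 12-well plate with 100 ng of each plasmid. Prepare the donor-only and acceptor-only wells that three-cube imaging normally uses.
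2. Incubate overnight at 37°C in 5% CO2.
3. Replate the cells on collagen-coated glass two hours before you image them.
4. Collect donor, acceptor and FRET channel images with your calibrated settings.
5. Subtract background, correct for donor bleed-through and direct acceptor excitation, and calculate the efficiency for each cell that expresses both colors.
6. Summarize those efficiencies as your reference distribution.

At ordinary expression levels, expect that distribution to sit close to zero. The donor-to-acceptor ratio will vary from cell to cell, because each cell takes up different amounts of the two plasmids. That is normal for a co-transfection and says nothing about cleavage.

Clone the two constructs as you have described them, and report their mean efficiency as the baseline for unlinked Cerulean and Venus.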